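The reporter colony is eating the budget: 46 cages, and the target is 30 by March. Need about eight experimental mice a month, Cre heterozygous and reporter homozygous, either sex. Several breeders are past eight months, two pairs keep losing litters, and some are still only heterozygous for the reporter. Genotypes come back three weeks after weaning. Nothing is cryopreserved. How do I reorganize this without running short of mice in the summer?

I'd run six young breeding pairs, all reporter homozygous, with one Cre heterozygous parent each. Expect about 24 pups monthly, half usable. Budget six cages for breeding, eight for weanlings, twelve for experimental stock and four for replacements.

Retire the two failing pairs now. Replace older and reporter heterozygous breeders in stages, keeping productive pairs until their successors wean a litter. Summer mice will be born from March to June, so have replacements paired by February. If homozygotes are scarce, breed those first.

Take biopsies at 10 to 14 days, if your protocol allows, and genotype in house so that surplus pups never occupy weaning cages.

Before the final cuts, freeze sperm from two or three Cre-positive, reporter homozygous males. Add a pair whenever monthly weanings fall below 20.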